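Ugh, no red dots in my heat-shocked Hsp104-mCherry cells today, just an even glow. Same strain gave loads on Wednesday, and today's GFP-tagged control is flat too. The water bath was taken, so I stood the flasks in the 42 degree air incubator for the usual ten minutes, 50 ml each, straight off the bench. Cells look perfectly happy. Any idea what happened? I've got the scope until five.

Your cells almost certainly never got hot enough. Air transfers heat far more slowly than water, and 50 ml starting at room temperature probably wouldn't even have reached 30 degrees in ten minutes. That would explain why the GFP control is flat too, and the even glow shows that the tag and microscope are working.

You can redo it in under an hour. Put 0.5 to 1 ml of each culture in a microfuge tube and give it ten minutes in a 42 degree heat block with water in the wells, plus two minutes to warm up. A PCR machine with 100 microliters per tube also works, as does a large beaker or foam box of tap water adjusted to 42 and topped up as it cools. Put a thermometer in a matching tube of water if you can. Use spare log-phase culture if you have it, but today's flasks should be fine for a check if they haven't overgrown.

Spin for about 30 seconds at 3,000 g, resuspend in a little of the same medium and image straight away beside an unheated sample. Stagger the tubes so that none waits long, since the foci merge and gradually clear during recovery. If dots return in both strains, you have your answer.

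Start a second pair of tubes at the same time and leave them for 25 to 30 minutes as insurance. If even those are flat, check the actual temperature, then try ten minutes at 44 to 46. Also check the culture density, because cells approaching stationary phase are much more heat tolerant. You want an OD600 of roughly 0.4 to 0.8. If they are far beyond that, they need three to four hours or more in fresh medium, so a dilute overnight culture may be the better option.

For numbers you intend to pool with Wednesday's, repeat with flasks in the water bath, since small tubes heat faster and give a stronger shock.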